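# Give the negative control CLR03 its own dose limit

In serum-free human fibroblasts, the negative control CLR03 lowers metabolic viability within a day at doses above about 17 µM. The active molecular tweezer CLR01 is tolerated at three times that concentration. Matching CLR03 to every CLR01 dose therefore leaves you without an inert control at the top of the range.

Test specificity at matched doses of 15 µM or less, and compare higher CLR01 doses with vehicle. This leaves room to work with cell-free human cytomegalovirus, because CLR01 can halve infection by this virus at about 2 µM, where CLR03 is inactive.

The cause of the decline is unknown. It could come from CLR03 itself or an impurity, and could reflect cell loss or reduced metabolism. A control that lowers your signal either way would make CLR01's inhibition look weaker. Infection readouts can also stay normal while viability falls, so measure viability directly.

The limit applies to human foreskin fibroblasts in serum-free MEM, read by MTT assay at 24 hours. These cells tolerate 50 µM CLR01 even for five days, but do not assume that CLR03's limit holds that long.

If you use other cells, media or exposure times, or need higher CLR03 doses, first compare vehicle with both compounds at 5, 15, 25, 35 and 50 µM on one plate, reading MTT and counting nuclei. Cap each compound at a preset threshold, such as 90% of vehicle on both measures, and run an independent viability assay before using any dose where only MTT falls.

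Where CLR03 resembles vehicle throughout your range, matching every dose is still right. Do not simply add serum to protect the cells, because 20% fetal calf serum stops CLR01's antiviral activity.

By default, set up the experiment as follows.

1. Run vehicle and both compounds at equal, tolerated doses, such as 5 and 15 µM. Base your specificity claim on these pairs.
2. Measure viability in parallel under the same conditions, and confirm that CLR03 wells resemble vehicle in viability, cell number and assay signal.
3. Compare higher CLR01 doses, such as 25 and 50 µM, with vehicle. Low-dose CLR03 is not a matched control for them, so report these effects as controlled by vehicle only.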